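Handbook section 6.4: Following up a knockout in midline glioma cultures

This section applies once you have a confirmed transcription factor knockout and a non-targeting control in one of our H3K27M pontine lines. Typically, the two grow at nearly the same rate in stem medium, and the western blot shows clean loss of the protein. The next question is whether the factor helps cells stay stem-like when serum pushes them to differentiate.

A result taken after one or two weeks could wrongly dismiss the factor, because both genotypes flatten and attach. Controls may regrow floating spheres only after two to three weeks of increased death. **Keep the flasks in serum for at least four to five weeks.**

1. Thaw stocks that have never met serum, because acquired resistance takes about ten weeks to fade.
2. Seed one million dissociated cells per uncoated T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. Resistant cells are rare, so small wells may hold too few.
3. Maintain parallel flasks in stem medium to reveal general unfitness.
4. Continue through the die-off without passaging. Change half the medium twice weekly and return floating cells, which may include new spheres. This schedule is reasonable but not optimized.
5. Image weekly and count floating spheres at weeks four to five. Fix the day with a control pilot, since lines differ in speed.
6. Score ten random fields per flask in three independent experiments. Spheres per flask = mean spheres per field × flask area ÷ field area.
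7. Collect RNA at baseline, day 3 for early effects, and week 10. **At week 10, harvest spheres and adherent cells separately**, because adherent controls can silence the factor and resemble knockouts. Measure the target protein, OLIG1 and FN1.
8. At weeks eight to ten, replate each fraction into stem medium and serum. Follow viability and spheres for a month, since adherent controls can rebound while knockouts may recover late or never.
9. Restore a guide-resistant copy to confirm specificity. Rescue may be partial.
10. Repeat with 10 to 20 cultures expanded from one to three cells each. Spheres in nearly all controls favor plasticity over a pre-existing subclone.

The evidence covers few lines. If your controls produce no spheres after a few months, record the readout as uninformative.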